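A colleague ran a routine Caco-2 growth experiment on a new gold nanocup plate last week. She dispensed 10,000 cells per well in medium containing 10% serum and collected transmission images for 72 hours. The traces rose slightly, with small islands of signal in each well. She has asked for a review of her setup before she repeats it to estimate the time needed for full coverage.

Most people would start as she did, with bare gold and room to grow. Both choices weaken a sensor that only sees material near its surface. She should apply 50 µL of 100 µg/mL polyethyleneimine for two hours at 37°C, wash off the toxic excess twice with sterile water, and then take her baseline in medium. This usually anchors Caco-2 better than bare gold, poly-L-lysine or collagen IV. Doubling to 20,000 cells should steady the signal. Because reports are mixed, she should repeat her original conditions alongside to measure the gain.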